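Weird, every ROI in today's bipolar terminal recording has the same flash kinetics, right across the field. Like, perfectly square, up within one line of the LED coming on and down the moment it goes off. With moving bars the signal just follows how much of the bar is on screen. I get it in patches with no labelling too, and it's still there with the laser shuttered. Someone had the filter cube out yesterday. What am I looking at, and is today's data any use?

You're looking at stimulus light reaching the PMT. A signal that persists with the laser shuttered and in unlabelled tissue isn't two-photon fluorescence. Given the timing, check these in order:

1. The cube is the wrong one, or an emission filter is missing or swapped. Compare the labels with the rig's usual configuration and the LED spectrum.
2. The cube or a filter is badly seated or reversed, or a cover is open. Reseat everything with the PMTs off.
3. The LED's cleanup filter or flyback blanking was disturbed. Restore the filter and check that the LED is on only during turnaround, if your rig works that way.

After each change, run your brightest flash with the laser shuttered, starting at low PMT gain. The trace should stay flat at working gain. If it doesn't, add a narrower emission filter or gate the LED to flyback.

Today's data are unusable as they stand, but may be partly recoverable if the PMT didn't saturate. Before touching the cube, record the same stimuli with the laser shuttered at identical settings. Subtract that template, or unlabelled background from the same scan lines, before calculating ΔF/F. If the residual responses are confined to terminals and have plausible kinetics, they can support rough amplitude or polarity comparisons. I'd repeat anything involving onset timing, and discard clipped recordings.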